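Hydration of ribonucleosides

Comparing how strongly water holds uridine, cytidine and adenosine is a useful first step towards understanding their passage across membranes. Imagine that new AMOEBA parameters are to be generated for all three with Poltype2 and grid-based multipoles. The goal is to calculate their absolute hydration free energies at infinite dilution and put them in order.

A natural first attempt is one calculation per nucleoside with the automatic parameters, extended until it converges. Convergence cannot show whether the default factor of 0.7 on hydroxyl oxygen quadrupoles suits these molecules. In glucose, that factor leaves hydration roughly 4–5 kcal/mol less favourable than the standard reference, itself not a secure number, and full gas-phase values are recommended for dilute work. Nucleosides also carry sugar hydroxyls, which makes the alternative worth testing.

Read the factor from each file, then make a pair of models at 0.7 and 1.0, altering only those quadrupoles. Run both through the same free energy protocol and note whether the ranking changes. Next, compare them with independent nucleoside data, such as hydration estimates where available, NMR sugar puckers and quantum mechanical interaction energies with water. For any work above 0.5 mol/kg, include measured diffusion, which full quadrupoles reproduce less well in concentrated glucose.

Select the factor that agrees better with the nucleoside data. If the data cannot separate them, report both sets of energies and accept only the rankings they share.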